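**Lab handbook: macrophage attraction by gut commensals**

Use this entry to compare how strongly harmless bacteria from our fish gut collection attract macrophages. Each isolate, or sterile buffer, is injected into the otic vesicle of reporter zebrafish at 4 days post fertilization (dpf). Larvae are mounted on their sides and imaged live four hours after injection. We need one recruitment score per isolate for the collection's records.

1. Image the vesicle with a generous margin. At 4 dpf, macrophages may gather around the ear with few entering, so an interior count could make an attractive isolate look inert.
2. Film several larvae per isolate from one to five hours after injection. The pattern rests on qualitative imaging of Mycobacterium marinum, so you need to see where cells settle with these microbes.
3. Run a pilot plotting cell density against distance from the wall in wild types given bacteria or buffer. Extend a counting band to where the curves join, because no standard width exists. Fix it before comparing isolates to avoid bias.
4. Log vesicle and band counts separately, but analyse their sum, which captures arrivals whether or not they entered.
5. Score each isolate as its mean sum minus the mean buffer sum. This allows for resident cells and the response to the needle.
6. Rescore with a somewhat tighter and a somewhat looser band, since a trustworthy difference should survive both.
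7. Move injections to 3 dpf if you need an interior-only score, because entry is easier then.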